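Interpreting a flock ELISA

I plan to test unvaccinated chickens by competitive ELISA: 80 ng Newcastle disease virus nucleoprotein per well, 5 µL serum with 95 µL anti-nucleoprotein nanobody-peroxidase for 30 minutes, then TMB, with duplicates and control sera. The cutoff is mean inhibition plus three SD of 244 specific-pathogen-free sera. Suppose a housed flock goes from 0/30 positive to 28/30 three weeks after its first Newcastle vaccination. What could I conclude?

Let's start with what happens in the well. Serum antibodies that cover the nanobody's site on nucleoprotein keep the peroxidase from binding, so less colour means more antibody. We have gone from no positive birds to about 93% positive in three weeks, which fits the timing of a primary response.

Could ordinary flock serum inhibit more than the specific-pathogen-free sera that set our cutoff? It could, but we have this flock's own baseline, and all 30 samples were negative at the same 1 in 20 dilution. Nonspecific inhibition would have to appear in nearly every bird within three weeks, which is unlikely if the control sera behave consistently. Maternal antibody doesn't explain it either, because that declines with age.

Next we ask whether something other than the vaccine supplied the antigen. Field Newcastle virus also induces nucleoprotein antibodies, and a related avian paramyxovirus might cross-react. But it would have to spread through a housed, previously negative flock in just this interval. Conventional live and inactivated whole-virus vaccines both present nucleoprotein, so without illness or a local outbreak we have a much simpler explanation. We would think differently if the product were a vector expressing only the fusion protein, since that cannot induce these antibodies, and the label will tell us.

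So we can conclude that the flock has seroconverted to Newcastle disease virus nucleoprotein, most likely because the vaccination took. The two negative birds may be slow or weak responders, or may have missed a dose. Our result shows a widespread antibody response, but it doesn't measure protection, because nucleoprotein antibodies are not neutralising. If we also wanted to judge that, haemagglutination inhibition titres would be the usual next step.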